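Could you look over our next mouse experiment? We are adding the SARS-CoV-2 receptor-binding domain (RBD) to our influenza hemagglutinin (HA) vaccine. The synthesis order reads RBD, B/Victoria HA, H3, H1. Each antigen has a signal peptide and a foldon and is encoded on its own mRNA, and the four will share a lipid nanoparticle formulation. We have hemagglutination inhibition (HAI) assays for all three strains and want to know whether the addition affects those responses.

Go ahead with the order as written. Position matters when antigens share one fusion chain, where a domain ahead of B HA can depress B titers despite intervening foldons. Your antigens are translated from separate mRNAs, so B HA already follows its own signal peptide.

Immunize concurrent groups with and without RBD mRNA, keeping each HA dose and the schedule constant. For each strain, calculate d as mean log2 HAI with RBD minus mean log2 HAI without it. Report 2^d, the geometric mean titer ratio, with its confidence interval.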